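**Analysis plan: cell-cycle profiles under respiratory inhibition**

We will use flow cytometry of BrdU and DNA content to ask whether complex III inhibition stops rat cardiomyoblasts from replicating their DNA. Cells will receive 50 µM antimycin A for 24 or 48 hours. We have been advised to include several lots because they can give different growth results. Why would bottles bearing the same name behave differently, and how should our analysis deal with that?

**Rationale.** At this dose, some lots suppress DNA synthesis in rat cardiomyoblasts, while others leave proliferation largely intact. The reason is unsettled. Antimycin A is a bacterially derived mixture of related compounds, and the candidate explanations include unequal potency against complex III, off-target activity and bacterial contaminants. A side-by-side comparison exposes lot dependence whatever the cause. Collecting more events or repeating runs from one vial does not.

**Design and measurement.**

1. We will test at least three lots from different suppliers in every run, using DMEM with 10% fetal bovine serum from one batch.
2. We will seed 5 × 10^4 cells per well in 12-well plates and take baseline samples 24 hours later.
3. For each time point, four wells each will receive DMSO, 10 µM rotenone as an arrest control, or 50 µM of one lot.
4. We will add 10 µM BrdU for the final 30 minutes, then stain for BrdU and DNA content. Parallel wells will supply cell counts and Annexin V/7-AAD readings, since even tolerated material causes mild cell death.

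**Analysis.**

5. We will apply common gates and divide each well's BrdU-positive fraction by the mean for its matched DMSO wells.
6. We will estimate that ratio and its confidence interval for each lot across independent runs, and compare lots directly. We will neither pool them nor drop an outlying lot, because a lone arresting lot might be the most complete inhibitor.

**Follow-up.** Our first approach to disagreement will be to titrate each lot against oxygen consumption and test myxothiazol, an unrelated complex III inhibitor. Arrest by every lot will prompt a run with another serum batch and inhibitor. Absence of arrest will require confirmed respiratory inhibition before we claim tolerance.

**Reporting.** The primary table will have one row per supplier and lot at each time point, and we will complete it before attributing any arrest to complex III.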